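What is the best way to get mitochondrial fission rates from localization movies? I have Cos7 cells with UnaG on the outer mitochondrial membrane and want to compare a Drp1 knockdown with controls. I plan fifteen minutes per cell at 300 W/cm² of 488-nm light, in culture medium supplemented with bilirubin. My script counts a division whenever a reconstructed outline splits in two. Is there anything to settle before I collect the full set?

Image both groups with glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3–1 µM), freshly added to glucose-rich medium buffered with 75 mM HEPES, pH 8.

Leaving oxygen in seems gentler, but this illumination can freeze unprotected cells, hiding divisions. Air also extinguishes UnaG about five times faster, and missed molecules leave gaps resembling splits. Scavenging gives brighter events, continued blinking and cells that can survive for hours afterwards.

Survival doesn't establish normal mitochondrial behaviour, and respiration needs oxygen. Check under dim light whether the buffer itself alters fission before trusting your rates.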